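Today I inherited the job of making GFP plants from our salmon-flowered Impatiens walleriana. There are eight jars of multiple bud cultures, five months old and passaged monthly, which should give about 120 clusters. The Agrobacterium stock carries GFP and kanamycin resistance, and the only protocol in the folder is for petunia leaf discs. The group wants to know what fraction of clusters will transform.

A quick run on the petunia timetable would probably label this line untransformable when I had merely stopped the bacteria too early. Two or three days of co-culture does very little in impatiens buds. They need six or seven, though the reason is unknown.

I will book six days, as seven has no clear advantage. My worry would be overgrowth, but nearly dry paper can contain that for as long as ten days. So I will skip the agar and give each 100 mm dish just filter paper and about 40 µL of inoculation medium.

I will dip 5 mm clusters for 30 minutes at OD600 0.5 with 200 µM acetosyringone, remove the liquid, and plate ten per dish at 24°C in the dark. I must look daily for shrivelling or slime. Afterwards they go onto multiplication medium with 50 mg/L kanamycin and 250 mg/L carbenicillin.

The timing is thinly documented, so I will bulk up stocks to check three through nine days on our line. I will report fluorescent clusters separately from confirmed plants.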